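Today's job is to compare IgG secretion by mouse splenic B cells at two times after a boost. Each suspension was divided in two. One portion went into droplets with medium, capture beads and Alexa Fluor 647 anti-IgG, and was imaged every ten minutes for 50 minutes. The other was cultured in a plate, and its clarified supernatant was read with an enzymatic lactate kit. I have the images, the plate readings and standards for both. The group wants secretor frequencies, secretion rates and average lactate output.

Seeing A647 and a lactate kit in one experiment makes me check where each reagent went. When live B cells share droplets with the enzymatic mix, a sizable subset can destroy the dye's fluorescence, leaving their IgG unmeasurable and the remaining sample skewed. That requires cells, mix and probe together. Here the kit touched only harvested supernatant, and cells without kit leave A647 essentially stable. The ordinary analysis is appropriate, and I need no extra compatibility runs.

1. I will segment and track the droplets, keep those containing exactly one cell, and remove any with merging, tracking or stitching errors.

2. For each frame, I will divide the A647 intensity on the beads by that of the surrounding droplet. Nearby empty droplets will supply the baseline and account for routine imaging drift.

3. I will convert the ratios to IgG concentrations using the droplet standards, keeping to the calibrated range and marking cells that exceed it.

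4. I will fit concentration against time and multiply the slope by droplet volume to get each cell's secretion rate.

5. I will call a cell a secretor when its signal rises above the detection limit established from empty droplets. Frequency is then the number of secretors divided by all valid single cells.

6. For the plate, I will convert readings to lactate concentrations, correct for dilution and subtract the medium-only value. Multiplying by culture volume and dividing by viable cell count and incubation time gives average output per cell.

7. I will summarize each mouse separately and compare the two time points with mice as the replicates.

The lactate figure is a population average from a separate portion, so I cannot assign it to individual secretors. Nobody has asked for that, and these data can provide all three requested quantities.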